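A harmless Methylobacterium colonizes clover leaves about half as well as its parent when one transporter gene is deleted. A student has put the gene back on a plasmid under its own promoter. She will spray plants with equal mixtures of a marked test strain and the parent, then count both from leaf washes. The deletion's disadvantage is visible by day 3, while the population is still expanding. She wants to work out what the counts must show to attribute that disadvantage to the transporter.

Let T and W be the test and parent counts. Each equals its starting value multiplied by its net fold increase. Dividing one fold increase by the other gives the competitive index:

CI(t) = [T(t)/W(t)] ÷ [T(0)/W(0)].

Thus ln CI is the difference in net growth rates, accumulated up to harvest. Equal overall performance gives CI = 1.

A single early harvest assumes that the restored gene makes up the difference immediately. Yet a plasmid can alter dosage and expression, even with the native promoter. If its carrier lags initially but gains ground as the parent levels off, CI will resemble the mutant's early and approach 1 only later. On day 3, that trajectory looks just like failure. The design must therefore extend well into the plateau.

1. Measure the parent's growth curve. Choose harvests during rapid growth, at the start of the plateau and late in it. Declare the last primary, and plant enough clover.
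2. Compete mutant and complemented mutant separately against the parent at 1:1, with at least three replicates per harvest in each of three experiments.
3. Calculate mean log CI and confidence intervals for each day. The mutant must remain below zero, or there is nothing to rescue. A temporary defect must be tested while it lasts.
4. Compare the complemented value with the mutant's and with zero. No significant improvement means no detectable rescue. Improvement that stays below zero means partial rescue. Improvement indistinguishable from zero is consistent with full rescue, provided the interval is reasonably narrow.
5. Measure plasmid retention and include an empty vector, since plasmid loss and burden also enter the counts.

The algebra permits delayed rescue without guaranteeing it. Evidence for the delay is limited to Pseudomonas effector mutants in bean, and its cause is untested, so the clover time course must establish its own timing.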